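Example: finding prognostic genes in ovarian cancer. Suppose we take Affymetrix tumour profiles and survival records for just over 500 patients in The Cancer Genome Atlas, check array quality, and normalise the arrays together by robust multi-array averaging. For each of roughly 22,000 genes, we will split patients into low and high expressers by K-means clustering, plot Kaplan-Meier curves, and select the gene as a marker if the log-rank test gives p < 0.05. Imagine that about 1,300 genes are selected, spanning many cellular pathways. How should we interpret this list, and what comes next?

We should treat the list as mostly chance findings, and we cannot yet call any gene on it a prognostic marker. The next steps are to correct for multiple testing and to test whatever survives in independent patients.

Could so many significant results really be peculiar to this cohort? If none of the 22,000 genes had any relation to survival, a threshold of 0.05 would still select about 1,100. We found 1,300, which suggests that roughly 85% could be false discoveries. Even the excess of 200 is not secure evidence of real markers, because genes are expressed in correlated groups, and one chance association can carry a whole group over the threshold. Having 500 patients improves our power to detect real effects, but leaves the false-positive rate at 5%. Array quality checks and normalisation do not change it either.

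The range of pathways offers no reassurance, since 1,300 randomly chosen genes would also span many pathways. The Kaplan-Meier curves will look persuasive because we selected the genes for having separated curves, and the apparent effects will tend to shrink in new patients.

We should first calculate false discovery rates across all 22,000 tests, accepting that few genes, or none, may pass. Shuffling the survival records among patients and repeating the screen many times will show how often chance alone yields 1,300 hits while preserving the correlations between genes. Cox models using continuous expression would also avoid the sometimes lopsided K-means splits, and let us adjust for age, stage, residual disease and array batch.

We should then fix a short list or a combined score, including directions and cut-offs, and test it in a separate ovarian cancer cohort. Any internal cross-validation must repeat gene selection within each training fold. Some genes may well be prognostic, but only those that replicate should be reported as markers.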